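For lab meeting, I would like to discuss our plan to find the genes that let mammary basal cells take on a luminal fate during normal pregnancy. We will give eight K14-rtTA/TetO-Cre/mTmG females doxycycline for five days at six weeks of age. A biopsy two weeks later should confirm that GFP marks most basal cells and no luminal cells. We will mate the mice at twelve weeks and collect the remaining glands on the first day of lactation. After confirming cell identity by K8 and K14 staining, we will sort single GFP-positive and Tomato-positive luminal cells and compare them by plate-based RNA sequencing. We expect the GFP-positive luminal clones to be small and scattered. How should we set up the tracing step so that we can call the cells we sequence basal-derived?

GFP records that Cre was once active in a cell or its ancestor. To read that as basal origin, I need recombination to have occurred only in basal cells, right up to collection.

Could the pulse label luminal cells directly? A clean biopsy would exclude widespread mislabelling, although it could miss rare cells. Could doxycycline linger into pregnancy? About five weeks of washout makes that unlikely. Could basal cells be mistaken for luminal ones? K8 and K14 staining, with single-cell sorting and the transcriptomes themselves, should expose misidentified cells and doublets.

What I cannot dismiss is recombination after the biopsy. A pulse-chase assumes that the switch stays off without inducer, but TetO-Cre can leak, and even brief expression leaves a permanent mark. The biopsy tests an eight-week-old virgin gland, whereas the sequenced cells will have experienced further weeks of ageing, pregnancy hormones and extensive proliferation. A luminal cell that recombined during that time would produce a small, scattered, K8-positive, K14-negative GFP clone, exactly what you expect from conversion. Neither staining nor sequencing would reliably reveal its origin. I don't know that your line leaks, but when true events are rare, a little leak could account for them all.

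Uninduced virgins would miss any leak brought on by pregnancy, and Cre-negative mice cannot test Cre leak at all. The informative comparison needs the same genotype and the same pregnancy.

I would therefore keep your pulse and add about eight triple-transgenic littermates that never receive doxycycline, housed separately but biopsied, mated and collected identically. Count GFP-positive luminal clones blind, per luminal cell examined, treating each mouse as a replicate. As one further precaution, examine whole glands from a few extra pulsed females at twelve weeks, to count luminal cells already labelled before mating.

Sequence only if clones in the pulsed mothers clearly exceed what both backgrounds could explain, comparing clones per gland with the virgins. I am confident this tests the main alternatives, but since adult basal cells are largely lineage-restricted, I expect background may explain many or all of the clones. A large excess would justify calling the population predominantly basal-derived.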